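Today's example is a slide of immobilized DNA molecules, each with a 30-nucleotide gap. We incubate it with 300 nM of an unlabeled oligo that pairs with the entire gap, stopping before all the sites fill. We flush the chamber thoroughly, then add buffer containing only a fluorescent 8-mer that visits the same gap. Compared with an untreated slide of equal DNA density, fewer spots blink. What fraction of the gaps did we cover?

Simple blocking answers this. You would worry if free complementary oligo shared the solution with your probe, because at 100–600 nM it can shorten probe visits even without a toehold. Laboratories differ on that effect, so check dwell times whenever you image such a mixture. But remember that we flushed the chamber. The remaining 30-mers sit in stable duplexes, leaving nothing free to disturb a bound probe. So count blinking spots per unit area, divide the treated value by the untreated value, and subtract from one. That is your covered fraction.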